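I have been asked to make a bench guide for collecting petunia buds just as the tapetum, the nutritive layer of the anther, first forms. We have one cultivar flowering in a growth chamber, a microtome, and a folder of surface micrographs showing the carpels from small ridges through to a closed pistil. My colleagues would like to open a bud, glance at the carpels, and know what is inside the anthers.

First I need to know how long each carpel shape lasts. In tobacco under short days, the inner tapetum appears about two days before the tips fuse, although the standard table lists unfused carpels a stage before the tapetum. That timing rests on one cultivar and may not fit petunia, so I will establish our own sequence.

1. I will score carpels and anthers separately in every bud, which matters most. Dental impressions taken before fixation will give me casts for surface imaging and leave the specimen for sectioning. Inner and outer tapetum get separate columns. I will confirm fusion in sections, since touching tips can retain distinct epidermises.

2. I will record pistil length, using sections below 3 mm.

3. On separate plants, I will measure corollas daily, check that successive flowers have similar exponential growth rates, and choose a reference length R within that phase. A corolla reaches R at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where lengths L1 and L2 bracket R at times t1 and t2. The intervals between successive flowers are plastochrons, which I will average by position because they can change along a cyme.

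4. Each harvested cyme gets a plastochron index, n + ln(Ln/R)/ln(Ln/Lnext). Flower n is the youngest exceeding R, Ln is its corolla length, and Lnext is that of the next flower. I will align cymes by converting index differences into days, then subtract successive plastochrons to age the younger buds. These ages may be uncertain by a day or so.

5. I will plot every marker against age and pistil length, keeping buds whose organs suggest different stages, because they expose unreliable markers.

Any carpel shape found both before and after tapetum formation stays out of the guide. If pistil length separates those buds well, I will give a length range for our cultivar and chamber.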